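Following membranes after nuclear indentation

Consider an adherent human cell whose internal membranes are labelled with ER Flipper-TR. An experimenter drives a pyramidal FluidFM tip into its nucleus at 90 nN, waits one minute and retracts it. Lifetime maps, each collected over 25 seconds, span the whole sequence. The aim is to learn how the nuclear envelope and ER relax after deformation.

Retraction looks like unloading, but a departing pyramid probably stresses these membranes anew. Expect both lifetimes to exceed their indented values. For each region, calculate the first lifetime after retraction minus the last in contact. An increase beyond untouched-cell drift and creep during an equally long hold suggests added stress and must not be fitted as relaxation. To study recovery, use a sharpened cylinder, which loads more locally and avoids the rise. Because the evidence covers only one cell line, confirm the pattern in a pilot.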